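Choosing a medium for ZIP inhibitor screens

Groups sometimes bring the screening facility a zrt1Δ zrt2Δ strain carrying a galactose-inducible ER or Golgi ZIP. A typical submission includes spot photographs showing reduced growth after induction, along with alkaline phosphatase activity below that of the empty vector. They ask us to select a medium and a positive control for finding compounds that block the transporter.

Most people would first add zinc to refill the secretory pathway. However, low phosphatase activity does not show that depletion limits growth. The cells may be suffering from surplus cytosolic zinc despite their uptake defect.

1. Plate the ZIP and vector strains on galactose with and without 20 µM TPEN, because this chelator reaches intracellular zinc. Decrease the dose if the vector grows poorly.
2. Require better growth of the ZIP strain itself. This is the essential criterion, because harming the control also closes the gap, and chelation should not relieve protein burden.
3. Treat 3 mM ZnCl₂ as an optional comparison, since worsening alone could mean unrelated stresses. Improvement would favor organelle depletion.
4. Include zinc add-back and a transport-dead construct, because TPEN binds other metals and the approach rests on a single transporter.
5. If these checks support zinc excess, screen for restored growth on plain galactose, with TPEN as the positive control. Check hits for chelation or reduced expression, since both could mimic inhibition.
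6. If neither TPEN nor zinc alters growth, postpone screening, because transport is unresolved.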